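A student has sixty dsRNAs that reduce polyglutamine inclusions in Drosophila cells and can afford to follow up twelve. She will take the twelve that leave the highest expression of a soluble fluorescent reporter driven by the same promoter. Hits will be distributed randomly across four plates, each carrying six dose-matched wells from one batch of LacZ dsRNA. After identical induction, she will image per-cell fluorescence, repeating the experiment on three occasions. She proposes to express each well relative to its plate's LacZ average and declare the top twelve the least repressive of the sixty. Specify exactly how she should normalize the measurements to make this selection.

The student needs a ranking of sixty dsRNAs by how much reporter expression they leave, and she will record fluorescence divided by a LacZ reference. My first doubt is whether LacZ dsRNA is neutral in these cells. An off-target match or something in that batch could shift reporter expression, and nothing on the plates would reveal it.

But would that change her twelve? The same batch at the same dose goes on every plate, so any such effect should multiply all four denominators by about the same factor. Every ratio would move, and the order would stay put. It would matter if she claimed that a ratio of one meant no repression, but she only claims to have the least repressive of the sixty.

Noise in a plate's denominator could shift its fifteen hits together, though six control wells and three repeats should keep that small. Normalizing to the median of the hits seems worse, since fifteen selected dsRNAs can differ in average effect by chance. Differences in cell number are largely handled by measuring per cell, and a soluble reporter avoids confusing aggregation with expression.

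I am confident that her normalization suits this selection, and she should go ahead. With fixed, unsaturated imaging settings, she should subtract background from each cell's fluorescence and average across the cells in each well, identifying cells independently of reporter brightness so that dim ones count. She should then divide each well's value by the mean of the six LacZ well values from the same plate on the same occasion. Finally, she should take the log2 of each ratio, average the three occasions with equal weight for each dsRNA, and follow up the twelve with the highest averages.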